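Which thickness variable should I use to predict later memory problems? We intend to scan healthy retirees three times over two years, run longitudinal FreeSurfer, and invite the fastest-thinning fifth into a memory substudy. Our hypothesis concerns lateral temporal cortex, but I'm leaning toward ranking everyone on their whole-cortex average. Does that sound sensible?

Rank on temporal thinning, after six to eight years of scans. Two-year slopes have reliability around 0.25, so noise would largely pick your fastest fifth. The whole-cortex average won't rescue that, because its change is at best slightly more reliable than a typical region's.

Using comparable data, calculate your measure's reliability as S/(S + E/T). Here S is between-person slope variance, E is single-scan error variance, and T is the sum of squared deviations of scan years from their mean. Expect roughly 0.7 by six years, and schedule invitations no earlier.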